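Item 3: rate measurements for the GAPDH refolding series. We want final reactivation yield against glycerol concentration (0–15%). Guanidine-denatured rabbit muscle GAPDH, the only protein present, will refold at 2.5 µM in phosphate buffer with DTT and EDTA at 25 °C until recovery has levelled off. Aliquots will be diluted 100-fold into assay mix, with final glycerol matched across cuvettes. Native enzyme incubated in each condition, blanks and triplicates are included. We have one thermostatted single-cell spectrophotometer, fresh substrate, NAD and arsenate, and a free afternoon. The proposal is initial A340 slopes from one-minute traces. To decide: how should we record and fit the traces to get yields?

The A340 slope registers how quickly NADH accumulates in the cuvette. Yield is meant to be the fraction of GAPDH that regained activity in the refolding tube. The ratio of refolded to native slopes gives that fraction if both are assayed alike, the amount of active enzyme holds steady during the trace, and the slope is proportional to that amount.

Could glycerol distort the ratio? Its concentration is matched across cuvettes, and native enzyme incubated in each condition accounts for effects on stability. Could reactivation continue during the assay? Recovery has already levelled off, dilution greatly slows further subunit association, and there is no chaperone to release bound protein. One minute leaves little opportunity for either gain or loss of activity.

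That leaves proportionality, which requires the fitted slope to be an initial rate. The cuvette contains 25 nM enzyme, or about 0.9 µg/mL if that counts subunits. At a nominal 100 units per milligram, native enzyme would give roughly 0.6 absorbance units per minute, and four times that if the concentration counts tetramers. The actual rate at 25 °C may well be lower.

Would such a trace stay straight? Arsenate removes the equilibrium limit because the acyl product hydrolyses, but substrate consumption and NADH inhibition can still bend the faster traces. A line forced through the whole minute would then underestimate the native rate most and inflate the yields. This risk can be handled through the fitting window, using the traces already planned. Even five glycerol levels with triplicate native and refolded samples make only thirty traces plus blanks, which fits the afternoon.

Keep the one-minute traces. Start each by mixing enzyme quickly into assay mix at 25 °C, record about once a second, and fit a straight line with a free intercept to the earliest linear stretch, ending before any bend. Subtract the blank slope, divide the mean refolded rate by the mean native rate at the same glycerol concentration, and report that percentage with uncertainty from both sets of triplicates.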